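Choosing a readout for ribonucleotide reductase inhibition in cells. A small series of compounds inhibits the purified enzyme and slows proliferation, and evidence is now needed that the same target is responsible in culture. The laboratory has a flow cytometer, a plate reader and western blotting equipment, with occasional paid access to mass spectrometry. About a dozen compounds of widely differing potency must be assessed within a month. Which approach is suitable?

Use EdU and DNA content flow cytometry with a deoxynucleoside rescue for the whole series, then confirm the best compounds by measuring dNTPs with mass spectrometry. Flow alone cannot distinguish reductase inhibition from other replication blocks.

Spend the first two weeks on six-point dilution series centred on each compound's growth IC50. Treat for two to four hours, adding 10 µM EdU for the final 30 minutes. Include 1 mM hydroxyurea, an inactive analogue if available, and aphidicolin as a block that should resist rescue. Cellular potency that tracks enzyme potency supports a shared target.

Establish the rescue with hydroxyurea first, titrating deoxyadenosine, deoxyguanosine and deoxycytidine from about 10 to 100 µM. Omit thymidine during the pulse because it competes with EdU. Salvage varies between lines, so a failed rescue is inconclusive.

In week three, submit three or four compounds plus controls in triplicate, harvested after one to two hours, before cell cycle changes confound the pools. Expect dATP to fall with ribonucleotides preserved, although dTTP may rise. Other replication blocks tend to let some unused dNTPs accumulate, but this varies, so check with your aphidicolin control. Compare amounts per intact cell, since death lowers raw pools and rising NTPs lower dNTP/NTP ratios, both mimicking inhibition. Book the slot now, leaving week four for repeats.

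If rescue fails even for hydroxyurea, test whether partial RRM1 or RRM2 knockdown sensitizes the cells. Phospho-CHK1 blots are useful support, but show only replication stress.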